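It is easy to read a feeble bacterial sensor as needing more of its activator protein. With BjaR strongly expressed from a high-copy plasmid, the opposite holds. Surplus activator switches on the reporter without inducer, narrowing the gap between off and on, and weaker translation widens it again. More generally, abundance can stand in for something a protein normally needs, and hide that need.

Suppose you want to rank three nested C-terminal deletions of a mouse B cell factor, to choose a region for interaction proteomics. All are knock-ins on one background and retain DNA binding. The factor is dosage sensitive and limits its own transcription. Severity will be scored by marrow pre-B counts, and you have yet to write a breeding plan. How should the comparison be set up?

In this comparison, each variant may set its own abundance. Extra factor could cover for a missing domain, much as extra BjaR covers for missing inducer, though the mechanisms may differ. Larger deletions can raise protein two- to threefold, probably by weakening self-repression. Homozygotes could then understate the worst alleles most, despite clear phenotypes, and send you after the wrong region.

We advise ordering a null line at the start. Cross each deletion heterozygote with a null heterozygote, and intercross for homozygotes alongside. Bring us stage-matched cells for intracellular staining with an antibody that recognises all three proteins, including conditionally deleted cells as a blank. From geometric mean fluorescence, calculate (mutant − null)/(wild type − null). Phenotype both genotypes for each allele, but rank using whichever gives a value nearest one. If deletion-over-null cells still overexpress, flag that defect as a possible underestimate.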